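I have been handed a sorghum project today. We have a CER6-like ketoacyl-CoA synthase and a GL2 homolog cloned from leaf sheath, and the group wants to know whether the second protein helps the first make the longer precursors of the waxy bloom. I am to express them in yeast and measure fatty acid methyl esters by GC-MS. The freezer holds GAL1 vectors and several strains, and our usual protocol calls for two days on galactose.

What would I conclude if the usual protocol gave bigger peaks but no new ones? Very little, because maize pairs can look like mere boosters under GAL1 and still add two carbons under constitutive expression. Sorghum is a close relative, so I should settle the expression conditions before cloning.

I will put both genes behind GPD (TDH3) on high-copy plasmids and grow the cells in selective glucose medium at 30°C for 72 hours. It is unclear whether promoter, sugar or time matters, so I need all three. My host will be a wild-type diploid, since elongase-deficient haploids can express a pair without showing extension.

I also need empty-vector and both single-gene controls, plus standards proving that I can detect traces of 30:0 and beyond. Amount and length get separate columns. Only a longer product missing from every control counts as extension, and I will confirm it in a second diploid.

I am borrowing from maize here, so a parallel GAL1 set will show whether sorghum behaves similarly. Any upper limit stays provisional, and claims about the bloom will need plant mutants.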